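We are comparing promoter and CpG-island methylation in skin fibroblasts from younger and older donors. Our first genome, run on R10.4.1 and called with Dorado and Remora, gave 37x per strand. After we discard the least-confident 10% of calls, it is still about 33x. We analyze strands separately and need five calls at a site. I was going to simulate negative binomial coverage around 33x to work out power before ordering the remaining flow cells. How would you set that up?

Base power on the passing counts in your first genome. The simulation would predict almost no extra dropout, but some sites seem to be ambiguous in nearly every read. Expect filtering to cost roughly a tenth of island sites, and extra depth may rescue few. Evidence for that size is narrow, so measure your own.

1. Keep one genome-wide threshold, and record total calls N and passing calls V for each site and strand.
2. Compute count(N ≥ 5 and V < 5) divided by all sites in the context. Do this for islands, GC-content bins, and promoters split at an observed-to-expected CpG ratio of 0.6. Report N < 5 separately.
3. Feed the observed distribution of V in your targets into the power calculation.
4. Flag survivors where (N − V)/N exceeds 0.10, and rerun the age comparison without them. Many are flagged by chance, but the group can be less reliable.

Losses appear to favor unmethylated sites, so promoter averages may read high. If that matters, try a looser threshold or another caller, checking lost, flagged and unflagged sites against any bisulfite data.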